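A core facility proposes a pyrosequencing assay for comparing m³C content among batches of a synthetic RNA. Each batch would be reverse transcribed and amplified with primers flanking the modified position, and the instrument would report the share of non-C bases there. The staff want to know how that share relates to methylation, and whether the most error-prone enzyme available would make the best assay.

Let f be the methylated fraction, t the probability of copying past m³C, and m the probability that such a copy is mutated. Assume that unmodified RNA is copied completely and accurately, and that all complete copies amplify equally.

Stopped copies cannot amplify. Mutated products are therefore proportional to ftm, and all products to 1 − f + ft, giving the reading

R = ftm / (1 − f + ft).

R rises with f, but absolute content requires calibration. In a partly methylated batch, a low t depresses R even when m is high, so choosing by error rate alone falls short.

On synthetic m³C RNA, ProtoScript II gives a higher t than HIV-1 reverse transcriptase and a similar or slightly higher m. This is known for one sequence context, so check the assay's response with defined mixtures of your own methylated and unmethylated oligo.

Demethylation lowers f, so a genuine signal must fall after AlkB D135S treatment for two hours at 25 °C. Require that fall, and build the assay on ProtoScript II in its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor for one hour at 42 °C.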